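The darkest band on a protein blot invites a quick story. It lies slightly above the predicted mass, so the cell must have added sugars. For proteins threaded many times through a membrane, however, it may be an aggregate formed by detergent and heat, with the unaggregated protein a faint band below.

Any technique that stresses a sensitive molecule can mislead this way, shrinking the true signal while supplying a believable relative.

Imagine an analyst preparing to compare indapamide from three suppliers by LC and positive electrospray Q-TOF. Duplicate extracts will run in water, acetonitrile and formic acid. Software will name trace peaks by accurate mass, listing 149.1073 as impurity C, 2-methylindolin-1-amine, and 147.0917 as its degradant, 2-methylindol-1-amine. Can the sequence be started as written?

Impurity C oxidises easily, making it as vulnerable in its way as the membrane protein. The stress plausibly comes from the ion source, and the believable relative is the degradant. The software could thus report too little impurity C, along with a degradant that no supplier's material contained.

The blot is remedied by gentler preparation. Here the practical course is to follow the altered form, because impurity C, on the modest evidence available, registers mostly as [M+H−2H]⁺. Before starting, change its entry to 147.0917 ± 0.003 and demote 149.1073 to weak support.

The two entries now share one ion formula, which even perfect mass accuracy cannot untangle. Inject fresh standards of both compounds, confirm which ion responds best, check that the column separates them, and make a matching retention time a condition of either name.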